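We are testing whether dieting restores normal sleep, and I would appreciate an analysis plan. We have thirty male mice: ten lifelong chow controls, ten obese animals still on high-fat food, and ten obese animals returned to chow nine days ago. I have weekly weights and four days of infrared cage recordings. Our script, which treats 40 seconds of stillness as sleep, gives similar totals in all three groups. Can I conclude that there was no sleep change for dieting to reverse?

You cannot conclude that from these recordings. Obese mice typically sleep an extra hour or two daily by EEG, notably in the dark, and beam scoring can erase that difference. Cutoffs of 20, 30 or 50 seconds fail too, so rerunning the script will not settle it. Your dieting group adds another difficulty, because a food change can affect sleep and movement differently.

1. Reanalyse the existing files as locomotor activity. Compare counts per mouse by light phase and in two-hour bins, and state that they leave the sleep question open.
2. Record EEG/EMG in all three groups across complete light and dark phases. This is the step that matters most. If day nine is important, use a new cohort timed to it.
3. Weigh the animals throughout. Tethers combined with sparse bedding and no nesting material can prevent normal high-fat weight gain, which would blur the distinction between your obese and dieting groups.
4. If you hope to use beams in future, collect them alongside the EEG. For each mouse and phase, calculate bias = beam-scored sleep − EEG sleep. The comparison error is mean obese bias − mean lean bias. Repeat this for contrasts involving the dieters. Each error must be small relative to the effect you expect, and any adjusted cutoff must be tested on other animals.
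5. Regress EEG wake time and activity separately on both current weight and percentage weight change, calculated as 100 × (current weight − earlier weight) / earlier weight, over the same interval for every mouse. Wake time can follow both predictors while activity follows weight alone.

The evidence for this failure is limited to male C57BL/6J mice, without simultaneous beam and EEG recordings. It supplies no correction factor for your existing totals, and it does not tell you what dieting will do.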